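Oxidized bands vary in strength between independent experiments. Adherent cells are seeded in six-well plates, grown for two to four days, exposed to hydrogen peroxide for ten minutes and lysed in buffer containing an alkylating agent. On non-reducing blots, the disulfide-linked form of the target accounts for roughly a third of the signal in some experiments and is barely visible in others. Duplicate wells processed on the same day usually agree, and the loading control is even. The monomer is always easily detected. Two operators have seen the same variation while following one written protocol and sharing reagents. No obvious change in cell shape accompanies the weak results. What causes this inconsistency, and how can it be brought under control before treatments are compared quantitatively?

The likeliest cause is variable cell density at treatment. Cells consume peroxide within minutes, so a well grown for four days gets much less per cell than one grown for two. That fits duplicates agreeing within a day, and equal protein loading would hide it. Seed a counted number, treat at a fixed time and count a spare well.

Next comes the peroxide exposure itself. Pyruvate and serum remove it, and dilute stocks decay. Dilute it immediately before use into a fixed volume of warm HBSS with glucose. Check the stock at 240 nm, using an extinction coefficient of 43.6 per molar per centimetre.

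Incomplete trapping is third, since disulfides can be lost or formed during harvest. Rinse with cold PBS containing freshly prepared 20 to 50 mM NEM, and include it in the lysis buffer.

Glucose also falls as cultures grow, which may matter for some targets. High glucose can suppress their disulfides, probably by supplying NADPH for reduction, and treating in buffer may not undo this. Keep the growth medium's glucose concentration and the time since feeding constant.

To separate the first three, seed three densities and treat them on one day with old and new peroxide, adding a pair of wells to compare fresh and existing alkylator. Checking total protein yields from past experiments may reveal the density effect even sooner.

Then choose a dose midway up the response curve, confirm it on three days, and include that reference in every experiment, quantifying oxidized over total signal. If variation persists, stop with cold 10% TCA before alkylating, or supply peroxide steadily with glucose oxidase.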